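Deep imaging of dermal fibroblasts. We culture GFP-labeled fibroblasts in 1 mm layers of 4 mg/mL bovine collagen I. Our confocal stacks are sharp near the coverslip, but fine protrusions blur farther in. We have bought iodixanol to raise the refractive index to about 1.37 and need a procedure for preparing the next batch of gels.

1. Cast the collagen and fibroblasts without iodixanol. It inhibits fibril assembly until removed, and even 3% can keep neutralized collagen liquid.
2. Incubate at 37°C for 30–60 minutes, until the gel holds when tilted, so that fibrils form first.
3. Soak for about an hour in isotonic medium with 22% w/v iodixanol, exchanging it two or three times to offset dilution. Image in this medium to prevent washout.
4. Check that a spare soaked gel lasts a full session, because effects on existing fibrils are unmeasured.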